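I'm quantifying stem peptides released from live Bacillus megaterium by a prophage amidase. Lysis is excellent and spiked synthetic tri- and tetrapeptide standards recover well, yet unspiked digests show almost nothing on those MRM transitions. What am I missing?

Most likely your standards aren't the same molecules as the released stems. B. megaterium uses meso-diaminopimelate, so lysine-containing standards are 43.990 Da too light, and each amidation difference shifts the mass another 0.984 Da. Either defeats your transitions despite good spike recovery.

Alternatively, the stems remain cross-linked, since an amidase leaves those bonds intact. They may also lack L-Ala (71.037 Da), if host peptidases trim them or your presumed amidase actually cuts after that residue. Lysis also needs relatively few cuts, so most stems could still be on the glycan.

Run an unspiked digest by high-resolution full scan with MS/MS, looking for modified monomers, dimers and shortened stems, then rebuild the transitions around what you find. Confirm residue order from fragments, because a tetrapeptide missing L-Ala has exactly the tripeptide's mass. If stems are trimmed or little is soluble, digest boiled, washed walls overnight, with and without mutanolysin. That removes host enzyme activity and tests whether release was incomplete.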